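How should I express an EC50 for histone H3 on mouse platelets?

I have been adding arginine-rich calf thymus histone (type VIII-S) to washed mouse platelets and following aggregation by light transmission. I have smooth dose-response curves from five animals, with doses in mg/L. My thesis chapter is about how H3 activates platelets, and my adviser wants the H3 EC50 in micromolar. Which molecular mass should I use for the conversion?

Best answer: Most people would divide by 15.3 kDa, but that assumes the powder is H3. "Arginine-rich" describes amino acid content. Expect mostly H4 and H2 variants with little H3, so other histones could be activating your platelets.

Report the EC50 in mg/L of mixed core histones, with the lot number, and repeat the curves with recombinant H3 for your chapter. Evidence on this composition is limited, so check your lot by tryptic LC-MS/MS, backed by a gel or quantitative immunoblot against purified standards, since digestion can undercount H3.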